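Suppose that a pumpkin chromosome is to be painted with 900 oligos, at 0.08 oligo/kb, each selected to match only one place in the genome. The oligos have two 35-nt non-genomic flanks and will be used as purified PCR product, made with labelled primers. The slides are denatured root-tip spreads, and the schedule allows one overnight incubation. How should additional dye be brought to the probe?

Pumpkin's ancient genome duplication might suggest cross-hybridization, but the selection of unique oligos deals with that. The more useful observation is that probe and target are both duplexes. When two duplexes are melted and allowed to exchange partners, both probe strands bind, and their unpaired tails differ in sequence. Sites for labelling must therefore be counted on each strand.

The tails here are the two flanks and their two reverse complements. The obvious purchase, a pair of dual-labelled secondary oligos, would occupy half of them and give up two of every five possible dyes. Sparse regions might then be recorded as unpaintable.

The appropriate design uses four secondaries, one for each tail. Each is 33 nt long, omits the 2 nt adjacent to the genomic segment, and bears the primers' fluorophore at both ends. About 1 µL of a 10 µM premix is denatured with 1 µL of probe in 18–20 µL and hybridized overnight at 37°C. Pairing among the secondaries does not abolish their advantage in cucumber, but pumpkin requires validation. Image slides with zero, two and four secondaries at the same exposure, and adopt four if brightness rises as expected.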